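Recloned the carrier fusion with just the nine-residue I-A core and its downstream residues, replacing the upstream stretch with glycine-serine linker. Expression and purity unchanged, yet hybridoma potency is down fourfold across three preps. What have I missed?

Most likely you've removed N-terminal flanking residues that were part of the epitope. The nine-residue core sets the register, but class II peptides extend beyond it, and the residues at P-1 and P-2 can contact the TCR or stabilise binding to I-A. For some epitopes P-3 and P-4 add potency too, possibly by steadying that binding. Glycine-serine keeps the backbone but loses those side chains, so it may only partly replace the flank. With three consistent preps, I'd take the drop as real.

There are two other reasonable explanations:

- The new junction may be processed differently, so less intact epitope reaches the surface. Restoring a longer native stretch or moving the insert should help.
- The core may be misassigned by a residue or two, particularly if it was predicted, so the linker has replaced an anchor or encouraged another register. Restoring the flank fixes this too.

The quickest way to separate flank effects from processing is to order two purified peptides, one with at least four native upstream residues and one with the same length of linker, both with identical cores and downstream ends. Titrate them beside both fusions in threefold molar steps, using the same presenting cells, and compare IL-2 EC50s and plateaus.

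- If the linker peptide is also about fourfold weaker, the loss is in binding or recognition. An I-A competition assay can distinguish those if you need to know.
- If the peptides match and only the fusions differ, processing is the likely cause.

Including lightly fixed presenting cells makes this cleaner, because they present short peptides but cannot process the fusion.

For the next construct, I'd put back four or five native residues immediately before the core and keep any linker upstream of those. You can clone that while the peptides are being made, since it addresses all three possibilities. Keep the flank through P-4 even if it overlaps another predicted register, as cutting it can cost more than the competition does. If space is tight, make a two-residue version alongside it, but use that only if it repeatedly matches the original's EC50 and plateau. Should neither recover potency, return to the original upstream stretch and shorten it from the far end a few residues at a time, keeping the original fusion on every plate as your reference.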